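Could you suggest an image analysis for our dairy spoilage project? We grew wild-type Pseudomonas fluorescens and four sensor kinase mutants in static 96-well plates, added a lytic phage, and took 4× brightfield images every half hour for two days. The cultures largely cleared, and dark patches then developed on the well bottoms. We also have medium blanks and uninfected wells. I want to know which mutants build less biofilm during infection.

Calibrate your segmentation on a strain that cannot make matrix, grown with your phage, and exclude whatever it forms. After lysis, matrix-deficient cells can gather into large aggregates that wild type lacks. Counting every dark patch could make a defective mutant look normal, and your blanks and uninfected wells may give no warning.

Repeat the full run, including this strain with and without phage. It must lack synthesis genes, possibly for several polysaccharides, so a kinase mutant will not do.

Invert the images, normalize local contrast, apply a Gaussian blur and one fixed threshold, and median-filter the mask. Choose a maximum object area that rejects the control's aggregates but keeps mature wild-type colonies. Apply it everywhere, sum inverted intensity within the retained objects, and report the aggregates separately.

In held-out wells, the infected control should score near zero while merged wild-type colonies survive. Try nearby cutoffs, and confirm the ranking with a matrix stain. Rely on staining if the sizes overlap.

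The evidence comes from another species, so let your control decide whether you need the filter.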